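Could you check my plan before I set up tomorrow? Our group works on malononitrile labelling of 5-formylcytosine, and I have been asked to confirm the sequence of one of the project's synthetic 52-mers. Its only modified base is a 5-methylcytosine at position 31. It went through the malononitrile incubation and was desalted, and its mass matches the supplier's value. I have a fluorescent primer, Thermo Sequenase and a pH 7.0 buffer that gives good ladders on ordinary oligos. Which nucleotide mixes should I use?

Use your usual four dideoxy mixes, with the dNTP balance unchanged. Anneal the primer, divide it and its template among the four terminator reactions, and extend under the conditions that already give you good ladders. Include a tube without terminator to show background stops, then separate everything on a denaturing gel.

The mixes need adjusting when this enzyme has to cross the malononitrile adduct of 5-formylcytosine near pH 7.0. It inserts either A or G opposite that adduct and pauses after A, so those templates read more cleanly with less dATP and more dGTP. Your oligo carries 5-methylcytosine, which has no aldehyde for malononitrile to react with. The unchanged mass agrees with this. There is no adduct to cross, so lowering dATP would gain you nothing.

Read the ladder from the bottom upwards and compare it with the expected complementary strand. Position 31 should give a band in the ddGTP lane, because 5-methylcytosine pairs like C. The ladder will confirm the base order beyond the primer, although it cannot show methylation.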